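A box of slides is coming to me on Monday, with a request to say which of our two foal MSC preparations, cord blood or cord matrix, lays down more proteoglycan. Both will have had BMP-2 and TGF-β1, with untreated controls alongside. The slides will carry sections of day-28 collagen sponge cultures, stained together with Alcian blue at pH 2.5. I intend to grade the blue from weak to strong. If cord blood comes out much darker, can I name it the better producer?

A hasty call from Alcian blue would credit poor cells with cartilage capacity if it rested on monolayers. Grown flat and stained at pH 1, equine cord matrix cells look about as blue as cord blood cells, although they go on to make little cartilage matrix in 3D. Their color sits inside the cells, while the cord blood color lies outside.

What will I actually be looking at, though? These are sections through sponges after four weeks of induction. The cells will already have had their chance to build tissue in 3D, and I will be grading what they built. Whatever makes a monolayer misleading, I am making no prediction from one. In 3D sections stained at pH 2.5, Alcian blue intensity does distinguish these two sources, and darker cord blood sections are what I should expect.

So the ordinary reading is right. I will grade the slides against their controls as planned and, if the cord blood sections are much darker, report that preparation as the better producer of proteoglycan-rich matrix.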